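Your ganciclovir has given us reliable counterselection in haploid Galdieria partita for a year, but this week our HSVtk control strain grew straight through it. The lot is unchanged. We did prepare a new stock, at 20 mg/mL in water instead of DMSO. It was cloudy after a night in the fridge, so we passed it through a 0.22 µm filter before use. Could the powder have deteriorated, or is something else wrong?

The powder is very probably fine, and you most likely filtered out most of the drug. Ganciclovir dissolves to only a few mg/mL in neutral water, and less in the cold, so the cloudiness was undissolved ganciclovir. Your cultures may have received only about a tenth of the intended dose.

1. Discard the aqueous stock, since its concentration is unknown and warming cannot restore what stayed on the filter.

2. Remake it in DMSO exactly as before, and make sure it is completely clear. Store single-use aliquots at −20 °C, and warm and vortex them before use. If you switched to avoid DMSO, dissolve the powder directly in your acidic medium at the working concentration, or make about 10 mg/mL in 0.1 M HCl and check the final medium pH. Filter only once it has fully dissolved.

3. Test the HSVtk control and wild type with the fresh stock and with solvent alone, at your usual dose and inoculum. Include an old DMSO aliquot if you have one. If the control dies and wild type grows, the problem is solved.

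For a same-day check, dilute the filtered stock and a fresh one identically in the same diluent, about 1:2,000, and compare their absorbance near 252 nm against matched blanks. A much lower reading from the filtered stock confirms the loss.

If the control also grows through the fresh stock, suspect the strain next, because HSVtk mutants or cells that have lost the cassette can take over a long-passaged culture. Revive an early frozen stock and confirm the cassette by PCR. I would only replace the powder if that culture also survives a properly dissolved dose.

Repeat any counterselections done with the aqueous stock, as their survivors may well still carry the marker. You can simply dilute those cultures into fresh selective medium, then clone and check for excision by PCR as usual.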